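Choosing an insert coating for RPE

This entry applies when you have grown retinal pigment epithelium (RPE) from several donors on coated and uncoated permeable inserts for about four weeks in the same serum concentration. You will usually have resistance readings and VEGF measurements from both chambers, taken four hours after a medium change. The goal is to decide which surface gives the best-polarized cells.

1. Stain cross-sections for bestrophin-1 (BEST1), because its basolateral enrichment shows polarity in the cells themselves.
2. Divide summed fluorescence by signal area on each side, so larger areas gain no advantage.
3. Divide the basolateral value by the apical value. Results above one indicate correct polarity.
4. Rank surfaces by mean index across donors. Differences within donor variation are ties, since they may be noise.
5. Treat VEGF as supporting evidence only. Four-hour ratios can look flat or reversed in polarized cells on coatings, wrongly favoring uncoated inserts.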